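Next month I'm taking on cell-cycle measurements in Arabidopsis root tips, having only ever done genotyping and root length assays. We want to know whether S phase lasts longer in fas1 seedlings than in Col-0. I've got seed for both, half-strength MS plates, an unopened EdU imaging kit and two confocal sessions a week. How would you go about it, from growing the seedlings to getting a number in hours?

I'd use cumulative EdU labelling. Stratify for two days, grow both genotypes vertically for five days at 22°C, then transfer to liquid half-strength MS with 10 µM EdU. Fix ten roots each in 4% formaldehyde at 0.5, 2, 4, 6, 9, 12 and 24 hours, then permeabilise, click and counterstain.

Score the labelled fraction of meristem cortex nuclei, defining the boundary by cell elongation because fas1 meristems are shorter. Fit a line to the points before the plateau. Its intercept divided by its slope estimates S phase, roughly three hours in Col-0.

Practise once on both genotypes, counting mitotic figures with and without EdU. FAS1 encodes a CAF-1 subunit, and EdU itself can slow S phase in yeast lacking CAF-1, though plants may differ. If prolonged EdU reduces mitotic figures, try a short pulse and chase with the same check, timing the wave of labelled mitoses. Then run three independent sowings. Fixed roots keep refrigerated between confocal sessions.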